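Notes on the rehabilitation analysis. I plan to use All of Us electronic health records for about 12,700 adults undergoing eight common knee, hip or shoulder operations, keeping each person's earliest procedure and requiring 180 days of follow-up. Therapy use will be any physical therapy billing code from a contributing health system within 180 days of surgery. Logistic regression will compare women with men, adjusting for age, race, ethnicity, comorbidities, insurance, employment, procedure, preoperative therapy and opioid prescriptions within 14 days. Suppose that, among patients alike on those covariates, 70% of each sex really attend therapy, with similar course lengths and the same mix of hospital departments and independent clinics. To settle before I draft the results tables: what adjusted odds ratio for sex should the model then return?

I am modelling recorded therapy, which will fall short of real attendance because independent clinics generally do not send their billing codes to the contributing health systems. If only half of attenders were captured, as a rough illustration, my 70% would appear as 35%. That alone creates no sex difference, since the same loss in both groups leaves their odds equal.

Could the records miss women more often? To produce an odds ratio of 0.8 in that illustration, I would need to capture about 43% of female attenders against 50% of male attenders. The obvious routes are greater use of outside clinics or shorter courses with fewer chances to leave a code, but both are stipulated to be alike. Insurance and procedure are adjusted for, and I see no reason why the same department would bill women less reliably. A gap that large is unlikely.

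I also wonder about unrelated therapy, such as pelvic floor treatment, counting as rehabilitation. It would matter only for patients with no other therapy code in those 180 days, so it should shift the estimate very little.

I therefore expect an adjusted odds ratio of about 1.0. With 12,700 patients and recorded use near a third, the 95% confidence interval would be roughly 0.92 to 1.08, perhaps slightly wider after adjustment. I will label the outcome as therapy recorded in contributing systems and expect its prevalence to be well below 70% in both sexes.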